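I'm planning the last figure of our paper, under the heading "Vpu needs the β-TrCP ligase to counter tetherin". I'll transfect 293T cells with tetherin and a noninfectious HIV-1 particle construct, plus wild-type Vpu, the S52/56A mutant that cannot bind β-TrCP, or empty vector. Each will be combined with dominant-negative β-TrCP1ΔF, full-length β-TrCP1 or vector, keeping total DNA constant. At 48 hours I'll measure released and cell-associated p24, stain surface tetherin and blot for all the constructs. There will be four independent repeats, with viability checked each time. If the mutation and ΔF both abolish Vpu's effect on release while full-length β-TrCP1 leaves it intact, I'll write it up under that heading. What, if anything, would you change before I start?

Your heading claims a need for the ligase, so consider what each manipulation takes away. S52/56A removes two phosphorylated serines from Vpu's tail. ΔF binds those same phosphoserines but cannot connect to the rest of the ligase.

Several ordinary worries are already covered. Cell-associated p24 separates poor release from poor production, the blots reveal unequal expression, and constant DNA and viability checks address transfection load and toxicity. The presence of β-TrCP2 is also no great obstacle, since excess ΔF should compete with both paralogues.

Now, why does a dominant negative usually convince us? For a simple ligase substrate, the docking site serves only to bring about destruction, so covering it removes only ubiquitination. But Vpu is also a trafficking adaptor. Its short tail engages clathrin adaptors through a nearby sorting motif, and phosphorylation of these serines may support that interaction too.

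Suppose, then, that Vpu counters tetherin by missorting it, without needing the ligase, a possibility on which different labs' results are mixed. The mutant could fail because it has lost the phosphates. ΔF could block Vpu by sitting on the tail and obstructing the sorting machinery. You would get both predicted results, and surface tetherin would agree, yet the heading would be wrong.

Does full-length β-TrCP1 exclude this? It helps, because it binds the same site. However, it assembles into a working complex and may turn over or release Vpu differently, so similar bands need not mean similar occupancy. It could also drive tetherin degradation, concealing any obstruction of sorting. You need to remove the ligase while leaving the tail intact and uncovered.

I would add simultaneous knockdown of β-TrCP1 and β-TrCP2, against a nontargeting control, and let release with wild-type Vpu decide the heading. As the one check, confirm in parallel that this knockdown stops Vpu from degrading CD4. If the release advantage disappears, keep your heading, and if it survives, claim a requirement for the phosphoserine motif instead. Obstruction by ΔF is only a risk, but I am quite sure the present design cannot exclude it.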